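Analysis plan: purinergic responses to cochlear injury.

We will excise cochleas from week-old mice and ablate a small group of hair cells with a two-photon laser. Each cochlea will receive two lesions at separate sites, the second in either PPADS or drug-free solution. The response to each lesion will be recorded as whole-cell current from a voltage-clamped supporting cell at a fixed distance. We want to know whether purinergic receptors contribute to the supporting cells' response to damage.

The usual analysis takes the response at face value and compares it before and during PPADS, which can mislead when the response is two-photon fluorescence. Injured cochlear epithelium can brighten with no calcium indicator present, probably because shrinking cells alter its optics. That brightening lasts about a minute and is reduced by PPADS, so a calcium claim would require identically ablated indicator-negative tissue.

Our outcome is current measured through an electrode. A change in tissue brightness cannot enter that record, so we will use the ordinary paired analysis without an optical control.

For each lesion, we will subtract the mean holding current over the preceding 30 seconds, then measure peak inward current and integrate charge over a fixed window. For each cochlea, we will divide the second response by the first. We will compare these ratios between PPADS and drug-free pairs to account for order and rundown, treating the animal as the unit of replication. Lower ratios with PPADS will support a purinergic contribution to the damage-evoked current.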